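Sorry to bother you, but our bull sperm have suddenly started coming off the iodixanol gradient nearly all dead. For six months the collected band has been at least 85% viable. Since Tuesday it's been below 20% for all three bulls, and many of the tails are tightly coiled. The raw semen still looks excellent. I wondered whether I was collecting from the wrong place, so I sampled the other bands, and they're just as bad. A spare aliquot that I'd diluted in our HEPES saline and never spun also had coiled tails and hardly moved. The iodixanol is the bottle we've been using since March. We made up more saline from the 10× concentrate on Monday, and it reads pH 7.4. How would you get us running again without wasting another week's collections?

Monday's saline is almost certainly hypotonic, so set it aside, along with every gradient solution made from it. Tightly coiled tails are the classic response to osmotic swelling, and your unspun aliquot shows that the damage happens without the gradient. A pH of 7.4 doesn't clear the saline, because HEPES holds its pH even when much too dilute.

The likeliest mistake is too little concentrate, or a 1× bottle mistaken for the 10×. Remake it with 100 mL of well-mixed concentrate brought to 1 litre. If the concentrate is new or has crystals in it, it could be at fault, so make the saline from powders instead. Check also whether your recipe requires salt to be added separately. If you can borrow an osmometer, expect about 280 to 310 mOsm/kg. Otherwise, conductivity far below that of bought 0.9% saline will reveal a large error.

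Before committing a collection, add 10 µL of raw semen to 200 µL each of Monday's saline, the new batch, and bought saline or a trusted extender. Hold them at 37 °C for 15 minutes, then compare motility and tails. Coiling only in Monday's batch confirms the diagnosis. If both homemade batches fail, replace the concentrate and use bought medium meanwhile. Prewarm the tubes and slides, since cold shock also bends tails and would be the next suspect if all three fail.

Once the new saline passes, remake the layers with your existing iodixanol and run one small gradient at your usual settings, keeping the rest of the ejaculate in extender. If the band is back to about 85% viable, process the remainder that day. Don't try to rescue the affected preparations, as ruptured membranes won't recover. Giving each future batch the same 15-minute test will catch this for the price of a drop of semen.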